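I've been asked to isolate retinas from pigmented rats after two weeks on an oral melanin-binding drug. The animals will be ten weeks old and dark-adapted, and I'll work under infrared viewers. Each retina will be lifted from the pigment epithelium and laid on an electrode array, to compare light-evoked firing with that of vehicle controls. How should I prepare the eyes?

The obvious fear is bleaching the photoreceptors, but working under infrared takes care of that.

More interesting is my instinct to keep chemicals away from the tissue. Such instincts can throw away a useful step, since what an instrument detects often persists after the cells are dead. If I were measuring drug concentration, 90 minutes in 10% formalin would be worth trying. It helps the retina come away from drug-laden pigment, and seems to remove little drug from pigmented eyes.

But that kind of survival needs something durable to detect, such as a molecule left in the tissue. My signal is firing, which requires living neurons with intact ion gradients and working synapses. Formalin abolishes those, and leaves no remnant for an electrode to read. Nor can a stray fleck of pigment contribute spikes of its own.

I'll dissect fresh in oxygenated Ames' medium, mount the retina with its ganglion cells against the electrodes, and record as usual.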